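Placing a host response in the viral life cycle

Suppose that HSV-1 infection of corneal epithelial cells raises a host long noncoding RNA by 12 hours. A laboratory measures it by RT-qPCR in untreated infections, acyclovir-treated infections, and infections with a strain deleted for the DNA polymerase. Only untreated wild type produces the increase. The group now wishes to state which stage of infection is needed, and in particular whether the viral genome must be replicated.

Agreement between a drug and a deletion is usually persuasive. Here both deprive the cell of viral templates, and hence of most viral RNA. The essential control stops replication by another route while preserving heavy transcription. ICP4-deficient HSV-1 serves this purpose because it overexpresses immediate-early genes.

Assemble the panel from existing strains. Place the ICP4 mutant beside mock, wild type and both polymerase blocks. A virus lacking all immediate-early expression tests entry alone, while separate ICP0, ICP22 and ICP27 mutants test individual regulators. Assay the host RNA, genome copy number, and immediate-early, early and late expression throughout. When the response involves tRNA, distinguish precursors from the slowly changing mature forms.

Measure overall viral expression in every sample, including the acyclovir culture. Marker proteins are inadequate for this. Confirm stable rRNA, take equal masses of total RNA, and add spike-ins ahead of ribosomal depletion. Then calculate:

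Viral RNA abundance = 1,000,000 × viral reads ÷ spike-in reads.

Total library size is an unsuitable denominator because host shutoff varies among strains.

Interpret the panel by charting the processes completed in each infection. Induction by even one nonreplicating virus rules out a strict requirement, whatever the polymerase blocks show. Verify such a result with genome qPCR and an independent assay of the host RNA. Uniformly negative results leave dependence plausible, but ambiguous until a nonreplicating condition attains the viral RNA abundance of an inducing one.

To pursue the trigger, select transcripts more abundant in all inducing infections than in the polymerase deletion. Test available deletion mutants beside their parental strains. Nonsense alleles are insufficient, since the message and any overlapping noncoding RNAs persist. When no candidate proves necessary and the response follows total viral RNA, quantity becomes the provisional explanation.

Such a correlation establishes neither cause nor threshold, and should be checked in independent infections. Viral products may act redundantly, the mutant may use its own route, and replication may still assist the wild-type response.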